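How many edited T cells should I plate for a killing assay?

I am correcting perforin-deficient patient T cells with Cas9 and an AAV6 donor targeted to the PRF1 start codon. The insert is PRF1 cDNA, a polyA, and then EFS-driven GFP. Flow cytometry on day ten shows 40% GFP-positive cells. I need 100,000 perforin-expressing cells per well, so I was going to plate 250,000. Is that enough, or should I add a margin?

Best answer: Green cells arise whenever EFS drives GFP, whether or not perforin is made. That promoter may suppress the native one despite the polyA, leaving almost no protein. Evidence is limited to another locus, so test yours. Stain for perforin alongside unedited and healthy cells, then divide 100,000 by the background-corrected perforin-positive fraction. If that fraction is near zero despite correct integration, no margin will help. Rebuild as cDNA without its stop codon, P2A and GFP, with no internal promoter, so that both proteins come from one transcript. Then stain again.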